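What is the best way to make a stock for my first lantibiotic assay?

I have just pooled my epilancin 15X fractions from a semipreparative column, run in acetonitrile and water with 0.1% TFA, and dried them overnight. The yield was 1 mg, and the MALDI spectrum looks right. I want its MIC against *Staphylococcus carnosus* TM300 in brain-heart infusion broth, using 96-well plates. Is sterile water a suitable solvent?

**Best answer:** Yes, but change the counterion first. Your dried peptide still carries trifluoroacetate, which can make its MIC read much too high even though so little would not affect growth by itself. How much too high is not firmly known, though you can check by testing a reserved sample in parallel.

Take up your milligram in about 3 mL of 2 mM HCl, snap-freeze it and lyophilize overnight. Do this at least three times in total, because drying from water leaves the counterion behind. Then make your stock in sterile water and quantify it before diluting.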